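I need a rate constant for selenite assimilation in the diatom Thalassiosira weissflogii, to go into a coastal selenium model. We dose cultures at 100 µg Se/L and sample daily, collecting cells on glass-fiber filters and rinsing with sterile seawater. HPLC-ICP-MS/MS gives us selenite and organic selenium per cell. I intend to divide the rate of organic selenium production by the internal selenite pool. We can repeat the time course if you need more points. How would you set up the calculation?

Please repeat the time course with a different harvest before fitting anything, because your denominator probably includes selenite from outside the cells. If half of that pool is external, your constant will be half its proper value. Every 10 µL of your medium holds about 1 ng of selenium, and seawater rinsing can also leave selenite adsorbed to the diatoms.

The essential changes are to abandon filters and to wash with phosphate. Glass fiber can leave several times more selenite than centrifugation, even with good washing.

First, chill a solution of 25 mM sodium phosphate, 0.6 M NaCl and 2.4 mM NaHCO₃ at pH 7.5. Do not make it in seawater, whose calcium and magnesium can precipitate phosphate. Spin each sample for 20 minutes at 5,700 × g and 4 °C. Take the cells up in the cold solution in a 5 mL tube, spin for 10 minutes at 3,800 × g and 4 °C, and discard the supernatant. After three such washes, snap-freeze immediately in liquid nitrogen.

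Run a pilot before committing to the series, as the procedure is not established across species or growth phases. From a single pool, prepare cells washed once, twice and three times, both with phosphate and without. Let the extracts decide, because selenite that stays bound never reaches the wash liquid. Verify the selenite peak by standard addition and express all peaks per cell. Continued decline in selenite calls for testing an extra wash. Declining organic peaks suggest cell damage or loss, so revisit salinity and spin force.

Once selenite plateaus with organic selenium stable, calculate k = (dO/dt + µO)/S. Here O is organic selenium per cell, µ is the specific growth rate and S is putative, wash-resistant selenite per cell. Call k an apparent constant, because washing cannot prove that S is internal.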